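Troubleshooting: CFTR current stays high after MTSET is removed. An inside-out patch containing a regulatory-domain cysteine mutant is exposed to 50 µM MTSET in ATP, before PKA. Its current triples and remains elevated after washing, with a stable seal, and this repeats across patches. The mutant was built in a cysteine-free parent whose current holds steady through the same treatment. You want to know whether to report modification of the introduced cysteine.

Dismissing this tripling as background would discard a real effect. That worry applies to C832A-CFTR, which keeps native cysteines, gains two- to threefold from MTSET with or without PKA, and is strongly, irreversibly inhibited by 50 µM MTSES. Convincing sites there rise more like ten- to twentyfold before PKA. Evidence across labs is mixed, so always check your own parent.

Yours lacks cysteines and does not respond, so the usual reading holds. Divide leak-subtracted current after washout by the ATP baseline, present it beside the parent's ratio, and report modification of the introduced cysteine.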